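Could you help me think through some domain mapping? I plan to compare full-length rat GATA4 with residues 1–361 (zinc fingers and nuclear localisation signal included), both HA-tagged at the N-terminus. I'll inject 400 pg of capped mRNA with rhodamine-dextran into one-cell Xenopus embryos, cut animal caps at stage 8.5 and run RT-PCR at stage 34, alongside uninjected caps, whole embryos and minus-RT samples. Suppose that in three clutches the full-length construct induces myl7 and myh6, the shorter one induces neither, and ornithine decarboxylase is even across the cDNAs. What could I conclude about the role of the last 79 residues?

Let's follow the injected message through to the bands. Rhodamine tells us that the injection reached the caps, and equal masses give us similar numbers of the two transcripts, slightly favouring the shorter one. Delivery is unlikely to fail selectively in three clutches.

Next, the RNA must become protein, which must survive and enter the nucleus. Neither rhodamine nor ornithine decarboxylase reports on this. A poor RNA preparation or unstable truncation could leave us below the induction threshold, although complete loss would probably take a severalfold shortfall. Both constructs share their translation start, and we retain the zinc fingers and localisation signal, so we have no particular reason to expect that. An anti-HA blot and staining of sibling caps around gastrulation would check it while the protein is acting.

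Finally, the caps must differentiate and yield cDNA. Could the truncation merely delay this? Stage 34 is well after these markers normally appear, so a modest delay would not erase both. Even ornithine decarboxylase argues against lost material, although weak induction could remain below detection.

Assuming the negative controls are clean, we can conclude that residues 362–440 are needed for detectable cardiac marker induction at this dose in animal caps. The likeliest reason is that they contribute to GATA4's cardiogenic activity, and comparable nuclear HA signal would let us say so in preference to an effect on protein abundance. We have not shown that the tail is sufficient, or that it is needed at every GATA4 target.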